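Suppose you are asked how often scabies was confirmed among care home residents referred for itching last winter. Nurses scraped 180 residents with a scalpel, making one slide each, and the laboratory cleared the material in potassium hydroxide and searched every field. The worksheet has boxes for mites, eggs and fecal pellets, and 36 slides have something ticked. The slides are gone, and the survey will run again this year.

You want to say 20%. But where would a reader have recorded a severed leg? Scalpels slice mites, and larvae leave broken shells behind. Up to about a third of positives can be lost if such pieces are ignored, fewer if pellets accompany them. That estimate is thinly supported, so never use it to adjust your count.

First ask the readers what they did with pieces. Unless they reliably counted them, report 20% "with mites, eggs or pellets recorded", call it a lower bound, and explain that fragments had no category. The other residents simply had none of those three recorded.

This year, train with photographs, scan at 100×, and provide five boxes. Keep mites, meaning mouthparts with most of the body, complete eggs, and piled pellets. Add mite fragments, meaning detached mouthparts, body pieces or legs. Add shell fragments, meaning V-shaped split shells, boat-shaped halves, slivers or scraps. Have two experienced readers agree on pellets alone, and get second opinions on slivers and scraps.

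Then divide positive slides by slides examined, using five boxes and then three. The gap is what fragments contribute. Even five empty boxes cannot rule out scabies.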